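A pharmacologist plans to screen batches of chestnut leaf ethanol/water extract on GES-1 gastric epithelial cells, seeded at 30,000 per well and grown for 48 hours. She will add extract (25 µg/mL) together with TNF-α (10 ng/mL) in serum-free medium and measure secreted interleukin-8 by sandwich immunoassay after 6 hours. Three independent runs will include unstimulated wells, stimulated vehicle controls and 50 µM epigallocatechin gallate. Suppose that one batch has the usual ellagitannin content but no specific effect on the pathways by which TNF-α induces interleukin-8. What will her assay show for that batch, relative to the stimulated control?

Interleukin-8 must be made by living cells, remain in the medium and be captured by the antibodies, so a loss at any stage could mimic inhibition.

Toxicity would act at the source. If ellagitannins make up roughly 1–10% of the extract, 25 µg/mL supplies about 0.3–3 µM. A substantial fall in secretion would require a comparable loss of functioning cells within six hours, which is unlikely in an established epithelial layer at that dose, even without serum.

Tannins could also bind TNF-α or secreted interleukin-8, or carry over into the immunoassay. They greatly outnumber the cytokines, and there is no serum protein to absorb them. However, the fraction bound depends on tannin concentration relative to affinity. Halving free cytokine would require dissociation constants around a micromolar or tighter, whereas nonspecific binding by rigid chestnut ellagitannins such as castalagin and vescalagin is probably considerably weaker. Dilution into protein-containing assay buffer and washing before enzyme detection further limit interference. Recovery of interleukin-8 spiked into extract-containing medium would check for such losses.

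That batch should therefore give interleukin-8 close to the stimulated vehicle control, roughly 100% within assay scatter and well above the unstimulated wells, while epigallocatechin gallate should lower it. Its ellagitannin content alone is unlikely to produce a convincing false hit.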